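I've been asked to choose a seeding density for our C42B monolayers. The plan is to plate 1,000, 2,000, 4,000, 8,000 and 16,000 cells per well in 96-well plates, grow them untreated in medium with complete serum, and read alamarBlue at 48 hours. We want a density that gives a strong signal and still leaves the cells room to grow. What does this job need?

The readings will come from living cells reducing resazurin to fluorescent resorufin. Each well's signal therefore depends on how many cells it holds, how much dye each cell reduces and how long I incubate. I can compare cell numbers as long as activity per cell is similar and the dye isn't running out.

I know of a case where that comparison breaks down in this line. Androgen-deprived C42B monolayers given 10–20 µM abiraterone acetate for 48 hours fluoresce more, while their DNA and ATP stay level or drop a little. Enzalutamide does the same to LNCaP cells. With those treatments I would estimate cell number from DNA and cross-check it with ATP.

My wells, though, are untreated and in complete serum. There is no anti-androgen to raise the signal, so an ordinary density series will do.

1. I'll count a well-mixed suspension, prepare the five densities and plate six wells of each in 100 µL, remixing as I go.
2. I'll include six medium-only wells for background and fill the outer wells with sterile buffer to limit evaporation.
3. At 48 hours I'll look at the cultures and note any that are near confluence.
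4. I'll add 11 µL of alamarBlue to each culture and blank, then incubate for two hours at 37 °C, protected from light.
5. I'll read at about 560 nm excitation and 590 nm emission, keeping the gain constant.
6. I'll subtract the mean blank and plot fluorescence against cells seeded. Flattening at the top could mean crowding, dye depletion or a saturated detector, so I'll avoid that region.
7. I'll repeat the series with another passage.

I'm going ahead with alamarBlue alone, and I'll choose a subconfluent density that sits well above background on the straight part of the plot.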